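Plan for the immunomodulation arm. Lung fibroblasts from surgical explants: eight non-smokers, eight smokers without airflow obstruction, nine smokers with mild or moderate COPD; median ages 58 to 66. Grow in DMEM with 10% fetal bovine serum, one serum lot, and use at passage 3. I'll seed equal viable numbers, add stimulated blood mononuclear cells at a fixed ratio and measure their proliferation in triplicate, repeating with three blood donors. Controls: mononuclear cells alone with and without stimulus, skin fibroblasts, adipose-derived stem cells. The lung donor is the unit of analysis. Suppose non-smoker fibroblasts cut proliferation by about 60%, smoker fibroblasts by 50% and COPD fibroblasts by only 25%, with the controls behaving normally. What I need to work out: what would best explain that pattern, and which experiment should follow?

The large drop goes with COPD, while smoking alone has a modest effect. Could expansion have exhausted the COPD cultures preferentially? If senescent cells were simply inactive, falling from 60% to 25% would need, very roughly, over half the culture to be lost to senescence. That is unlikely to arise from expansion alone by passage 3, with similar donor ages, one serum lot and equal viable seeding. Any tendency to senesce early that the cells brought from the lung would be part of the disease phenotype.

Persistence through culture suggests a stable change in the fibroblasts. Stromal suppression depends largely on mediators such as IDO and PGE2, induced by cytokines from activated mononuclear cells, so these are the first candidates.

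The best explanation is an intrinsic, COPD-associated loss of immunosuppressive function. Next, compare contact and transwell cocultures across the three groups, measuring kynurenine and PGE2. Then test whichever mediator is deficient by blocking it in non-smoker cultures and restoring it in COPD cultures.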